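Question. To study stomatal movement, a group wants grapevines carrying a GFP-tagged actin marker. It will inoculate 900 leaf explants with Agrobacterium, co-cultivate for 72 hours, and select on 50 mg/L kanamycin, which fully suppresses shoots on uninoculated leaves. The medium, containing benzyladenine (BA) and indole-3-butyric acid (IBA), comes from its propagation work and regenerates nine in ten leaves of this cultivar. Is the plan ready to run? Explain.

Model answer. Untransformed escapes are the obvious concern, but the kanamycin dose already stops ordinary leaves from making shoots.

The weaker point is that one step was validated on different material from that which it must now serve. Success with a whole, untreated population does not establish what a treated and selected minority needs. Here the evidence comes from propagation, while the marker lines must arise from infected cells on an antibiotic. The regeneration figure may therefore greatly overstate recovery. The group could spend months maintaining fluorescent callus, and wrongly decide that tagging actin prevents development.

The plan needs a hormone screen on inoculated explants under selection first. In at least one grapevine cultivar, BA with IBA regenerates ordinary leaves but fails to give transgenic shoots, and raising IBA does not help. Indole-3-acetic acid (IAA) does give a few, for unknown reasons.

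The group should cross BA at 1.5, 2.0, 2.5 and 3.0 mg/L with each auxin at 0.1–0.5 mg/L, in steps of 0.1, since wider spacing could miss the response. If 900 explants is the limit, it should concentrate on 2.5 mg/L BA with 0.4 mg/L IAA, neighbouring doses and a small control on the old medium. That optimum is tentative and may differ between cultivars. Each combination should be maintained from preculture through shoot formation, and judged by independent GFP-positive shoots per inoculated explant.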